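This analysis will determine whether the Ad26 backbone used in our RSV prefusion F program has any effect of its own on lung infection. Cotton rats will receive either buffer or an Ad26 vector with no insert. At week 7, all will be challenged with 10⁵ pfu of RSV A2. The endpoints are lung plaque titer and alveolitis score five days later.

The challenge was reviewed for its ability to yield measurable titers. A2 almost never leaves culturable lung virus in rats that have seroconverted to the A2-based prefusion F vaccine, which is why breakthrough studies use borderline dosing and B Wash 18537. The vector here encodes no RSV antigen, so both groups will lack RSV antibodies and should be readily infected. We will retain the standard A2 challenge, report the difference in mean log titer with its 95% confidence interval, and compare blinded alveolitis scores with a rank-sum test.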